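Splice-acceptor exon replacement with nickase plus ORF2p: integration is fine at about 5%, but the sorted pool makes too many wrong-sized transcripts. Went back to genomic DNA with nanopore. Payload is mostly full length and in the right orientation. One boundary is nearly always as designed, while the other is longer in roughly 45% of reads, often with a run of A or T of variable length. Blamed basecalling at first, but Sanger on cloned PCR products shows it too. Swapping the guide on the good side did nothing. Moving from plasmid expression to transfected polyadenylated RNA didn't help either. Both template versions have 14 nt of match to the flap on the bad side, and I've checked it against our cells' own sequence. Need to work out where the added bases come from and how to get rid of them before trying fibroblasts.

The added bases most likely come from the template's poly(A) tail, which both versions have. ORF2p favors poly(A) and extends mismatched primers, so it can apparently start there despite a perfect 14 nt match, even if the flap isn't T-rich. The run reads as A or T depending on the strand. Lengthening that match is the first fix to try.

1. Check that the bad side is where first-strand synthesis starts, and align the additions to the complete transcript. Tail sequence, downstream UTR or vector, and a second copy of the match would strongly support mispriming. Genomic duplication alone suggests faulty flap resolution, so try moving that side's nick.

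2. Compare your current template with one carrying about 30 nt matches at both ends, keeping the tail. Going to 50 nt can reduce insertion. The gain may vary by locus, so resequence both junctions, watching for new deletions on the good side. Tailless RNA is an untested fallback: end it exactly at the match, and supply ORF2p from a separate mRNA. Yield may drop because poly(A) helps stability and ORF2p recruitment, so rank by correct insertions per cell.

3. If ORF2p's endonuclease is active, try the D205A mutant, since its own nicks provide T-rich primers. This won't stop the Cas9 flap from mispriming.

4. Sequence the wrong-sized RT-PCR products and check a few clones with perfect junctions. If those also missplice, strengthen the acceptor or remove cryptic sites.

If additions persist, move that boundary deeper into the intron, with the branch point, polypyrimidine tract and acceptor all well inside the payload. Extra bases are more likely to be spliced out there. I'd move to fibroblasts once the transcripts are right, and recheck junctions in them because repair differs between cell types.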